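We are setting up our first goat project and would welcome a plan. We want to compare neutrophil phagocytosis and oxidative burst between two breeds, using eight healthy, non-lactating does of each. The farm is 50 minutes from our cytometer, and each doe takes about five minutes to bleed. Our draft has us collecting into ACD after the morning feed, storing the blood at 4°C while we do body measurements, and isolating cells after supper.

Move isolation to the morning. Neutrophils are short-lived, and cold anticoagulated blood cannot be assumed to keep them all day. In cattle, expect around a fifth to be dead or dying by six hours and a third or more to be apoptotic by twelve, with no advantage from ACD over EDTA. The cattle working limit of three hours rests on few animals, and goats need their own validation.

1. Provisionally require isolation to start within three hours of the first bleed. After 50 minutes of driving, 25 for packing and handover, and 45 in reserve, you have an hour for bleeding.
2. Sample eight does per visit, four of each breed, at a fixed interval after feeding. Have a driver take the tubes while you do the body measurements. If nobody can go, isolate at the farm.
3. Test this schedule first. Draw paired tubes from several does, and process one immediately and the other at the longest planned delay. Compare viability and function, and count the individual preparations meeting a preset threshold, such as 80% viable. An average can hide failures. Shorten the delay if the stored tubes deteriorate, and extend it only after showing that longer storage works.
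4. Measure viability with annexin V, propidium iodide and a granulocyte marker verified for goats. Use scatter only to remove debris, so that dying cells stay in the count. Report double-negative neutrophils divided by all neutrophils. A dye-exclusion count would pass early apoptotic cells as healthy.
5. Alternate breeds during bleeding and note each tube's delay. Even short waits may alter phagocytosis, so unequal waits could imitate a breed difference.
6. Hold the medium's glucose constant and report it. Glucose raises burst in cattle cells and might conceal a deficit, so consider testing both none and 7.2 mM.
7. Plot the final outcomes against delay before interpreting the breed comparison.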